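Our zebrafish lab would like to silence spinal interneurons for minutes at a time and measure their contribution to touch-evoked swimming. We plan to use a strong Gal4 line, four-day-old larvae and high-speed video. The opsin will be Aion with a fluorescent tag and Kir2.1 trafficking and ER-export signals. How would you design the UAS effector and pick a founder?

Accepted answer: You are stacking two things that raise the amount of channel in the membrane, a powerful driver and assisted transport. Gains like these can combine to exceed what a neuron can carry unharmed, even with the channel nominally shut. Leak and protein overload are the likely suspects, although neither is proven.

Add a long UAS array and pick the brightest founder, and you might select fish that swim poorly before illumination. Light could still slow them, hiding the fault while you underestimate the interneurons' role.

For fish this is a suspicion borrowed from flies, where it depends on the opsin. In larval nociceptive interneurons, Aion with your signals impairs the baseline at 20xUAS and silences adequately at 5xUAS, so five copies is the starting point. KCR1 with the same signals starts at its validated 20xUAS. Those numbers needn't transfer to your system.

I'd begin with a short array, around five copies, and keep founders of several brightnesses. For each, compare unlit driver-plus-opsin offspring with driver-only and effector-only siblings, filming under infrared. If swimming differs, first exclude stray light, apply 595 nm closing light and repeat. If the difference persists, go to a weaker line. Keep the lowest expresser that swims normally beforehand, is adequately inhibited after 460 nm light, and recovers on closing.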